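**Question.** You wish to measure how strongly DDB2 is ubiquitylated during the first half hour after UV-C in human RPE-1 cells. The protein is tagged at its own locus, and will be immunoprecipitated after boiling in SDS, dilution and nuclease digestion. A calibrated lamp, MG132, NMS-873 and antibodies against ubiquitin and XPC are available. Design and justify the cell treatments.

**Model answer.** Ubiquitylated binding partners should not contaminate the signal, since boiling in SDS separates them from DDB2.

The harder issue is that the modification is both short-lived and triggered. Its brevity invites blocking removal in advance, yet a triggered reaction depends on the reserves present at that moment. If removal is what refills those reserves, an early block can shrink the response it was meant to capture.

The proteasome and p97 both help release ubiquitin from spent conjugates. Inhibiting either before irradiation could leave DDB2 short, and a vigorous response would be reported as feeble.

An hour of either 50 µM MG132 or 10 µM NMS-873 can indeed strongly suppress this modification, probably for that reason. Choosing the p97 inhibitor is therefore no escape, and extra DDB2 on chromatin is no proof of extra ubiquitylation.

Begin without drugs. Give 30 J/m² and harvest at 5, 15 and 30 minutes to locate the peak. Because suppression is not seen in every laboratory, test any inhibitor you wish to use at that time point, comparing pretreatment, addition at irradiation and vehicle. Pair each with unirradiated cells, divide ubiquitin by recovered DDB2, and set unirradiated vehicle to one. Check XPC ubiquitylation and, ideally, free ubiquitin for signs of a general shortage. Late addition is reasonable but unproven, and should be adopted only if it outperforms vehicle.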